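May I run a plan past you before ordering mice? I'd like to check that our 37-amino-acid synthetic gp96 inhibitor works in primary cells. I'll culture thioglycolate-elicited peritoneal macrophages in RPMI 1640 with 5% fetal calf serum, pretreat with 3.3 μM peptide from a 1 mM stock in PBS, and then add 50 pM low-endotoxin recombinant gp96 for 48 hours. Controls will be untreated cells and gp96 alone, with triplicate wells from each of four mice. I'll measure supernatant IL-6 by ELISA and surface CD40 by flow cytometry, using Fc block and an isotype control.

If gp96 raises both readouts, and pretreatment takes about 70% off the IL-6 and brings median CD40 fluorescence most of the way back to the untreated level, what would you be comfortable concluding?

The amounts look sensible to me. Your peptide is at roughly 13 µg/ml against about 5 ng/ml of gp96, a 66,000-fold molar excess, so binding to gp96 cannot use it up. Serum and macrophage proteases could shorten its life over 48 hours, but even 99% loss would leave a several-hundredfold excess, and decay would weaken the inhibition you see. The stock adds only 0.33% PBS, so the vehicle is negligible.

The alternative I would weigh most seriously is that the peptide kills macrophages, leaving fewer to make IL-6. To explain a 70% fall, it would have to remove roughly that share of the producing cells early on, since IL-6 already secreted stays in the medium. That much death would be conspicuous in the wells and in your scatter plots and cell recovery. It also fits poorly with the CD40 result, which is measured per cell: if the peptide simply thinned the culture, the intact survivors would still be responding to gp96 and would remain bright. Some strongly cationic, amphipathic peptides damage membranes at a few micromolar, but nothing you describe points that way. Adding a viability dye to the stain would document this at little cost and without extra mice.

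If the results come out as you describe across the four mice, I would be comfortable concluding that pretreatment with 3.3 µM peptide substantially inhibits gp96-induced activation of primary mouse macrophages, cutting IL-6 by about 70% and largely preventing CD40 upregulation. Selectivity for gp96 and the binding mechanism would be separate claims, needing a scrambled peptide, an unrelated stimulus or binding data. For checking that your inhibitor works in primary cells, the plan is sound, and I would order the mice.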